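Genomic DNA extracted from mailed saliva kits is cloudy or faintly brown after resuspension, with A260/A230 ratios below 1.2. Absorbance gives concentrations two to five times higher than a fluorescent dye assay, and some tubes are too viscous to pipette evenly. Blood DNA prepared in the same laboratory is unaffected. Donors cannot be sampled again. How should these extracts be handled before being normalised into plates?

Clean up the affected extracts, then normalise on the fluorescence readings. The likeliest problem is carryover of mucin, food debris and kit reagents, which inflates absorbance along with RNA. Viscosity adds a second error, because mucin or incompletely dissolved DNA makes every aliquot different.

First get the samples into solution. Dilute viscous ones two- to threefold in 10 mM Tris, 0.1 mM EDTA, pH 8, warm at 50°C for an hour, and rock gently overnight at room temperature. Spin at about 15,000 g for 10 minutes and transfer the supernatant. Undissolved DNA will thin out with this treatment, whereas persistent sliminess suggests mucin. Digest those samples with proteinase K, about 0.2 mg/mL with 0.5% SDS at 55°C for one to two hours.

For anything still cloudy, brown or digested, use SPRI magnetic beads at 1.8 volumes, wash twice with fresh 80% ethanol, and elute in warm buffer without overdrying. Trial this on portions of six to eight plentiful extracts, comparing recovery and amplification before and after. Process only half of each irreplaceable sample at a time, and keep all pellets and supernatants until recovery is confirmed. If colour persists, use an inhibitor removal column, accepting some loss. Ethanol reprecipitation is cheaper, but often brings the contaminants down again.

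Quantify in duplicate with PicoGreen or Qubit, remixing any sample whose readings differ by more than about 10 to 15%. Dilute to an intermediate concentration, measure again, and then make the final plates. Saliva contains a variable share of bacterial DNA, which the dye also counts, so use a single-copy human qPCR if human input matters.

Let performance decide acceptance, since A260/A230 can stay low in usable DNA. A tenfold dilution should delay Ct by about 3.3 cycles, and a clearly smaller shift indicates inhibition. For scarce samples, dilution and BSA in the PCR are safer than repeated purification. For future kits, complete the recommended 50°C incubation before extracting.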